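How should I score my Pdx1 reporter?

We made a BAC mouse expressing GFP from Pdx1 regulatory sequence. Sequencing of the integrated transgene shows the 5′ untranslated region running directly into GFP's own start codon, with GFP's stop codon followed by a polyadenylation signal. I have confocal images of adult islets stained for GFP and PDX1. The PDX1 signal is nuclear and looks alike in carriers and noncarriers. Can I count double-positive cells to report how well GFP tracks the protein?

Yes, counting double positives is the right approach here.

Such counts become circular when a construct keeps some native coding sequence in frame with GFP and the antibody recognizes the resulting fusion. Green cells then stain whether or not their own gene is active. Your sequence excludes that, because the reporter's reading frame contains only GFP and has no PDX1 residues to bind. Nuclear staining that looks the same in both genotypes agrees with this.

Go ahead and score each channel separately in single confocal planes, using a nuclear counterstain to identify cells. Set thresholds from negative controls so that you include dim but real nuclei.

Report two fractions. Double positives divided by all GFP-positive cells tells you how often a green cell contains PDX1. Double positives divided by all PDX1-positive cells tells you how much of the native population the reporter captures. Calculate both for each mouse and show the spread between animals. If both are high, you can conclude that the line tracks PDX1 in adult islets.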